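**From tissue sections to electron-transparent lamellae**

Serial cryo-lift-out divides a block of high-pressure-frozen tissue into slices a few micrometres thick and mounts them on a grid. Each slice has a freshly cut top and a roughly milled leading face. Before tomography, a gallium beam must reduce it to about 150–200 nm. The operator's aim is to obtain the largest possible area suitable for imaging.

Cap each section's top with thin organometallic platinum before polishing, allowing about 20 seconds of deposition. Polish the leading face through this cap at 1 nA, and then coat the face for about 60 seconds. Without the cap, even low-current polishing apparently propagates surface irregularities into grooves, leaving a discontinuous coat that causes thickness streaks, or curtaining.

Evidence remains qualitative, and findings differ among laboratories. Confirm on a trial section that cryo-TEM shows a void-free platinum edge and a smooth lamella.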